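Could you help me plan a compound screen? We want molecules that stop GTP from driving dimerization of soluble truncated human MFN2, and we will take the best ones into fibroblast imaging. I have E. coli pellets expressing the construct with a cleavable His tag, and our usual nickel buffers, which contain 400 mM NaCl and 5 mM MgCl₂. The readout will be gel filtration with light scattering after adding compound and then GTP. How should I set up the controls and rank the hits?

Change the purification before you screen anything. In those buffers, MFN2 holds on to bacterial nucleotide and comes out mostly dimeric, because it releases GDP slowly and its dimers outlast hydrolysis. A good assembly blocker could look inactive simply because assembly happened before you added it.

The essential change is to remove magnesium and raise the salt together. Magnesium generally secures bound nucleotide, and salt probably loosens the dimer, although their individual effects have not been separated. Run steps 1–4 without magnesium, at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol.

1. Break your cells in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
2. Load Ni-NTA, wash with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, and elute with the imidazole increased to 300 mM.
3. Add your protease and dialyze overnight into 20 mM HEPES and 800 mM NaCl.
4. Remove the protease, reload Ni-NTA in dialysis buffer, and collect the cleaved protein using wash buffer.
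5. Gel-filter into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.
6. Qualify each batch. A denatured sample should release no GDP or GTP on ion-pair reversed-phase HPLC at 254 nm, and untreated protein should measure about 50 kDa by light scattering. You need both tests, since monomers can carry GDP.
7. Set up controls with 50 µM protein and 500 µM nucleotide for two hours at room temperature. GTP should give dimers, and GDP should leave monomers.

Then screen under those conditions with matched solvent, ranking compounds by how far they reduce the dimer fraction from the GTP control toward the GDP control. Experience with this preparation covers only one human truncation and its point mutants, so qualify a small batch before committing your compounds.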